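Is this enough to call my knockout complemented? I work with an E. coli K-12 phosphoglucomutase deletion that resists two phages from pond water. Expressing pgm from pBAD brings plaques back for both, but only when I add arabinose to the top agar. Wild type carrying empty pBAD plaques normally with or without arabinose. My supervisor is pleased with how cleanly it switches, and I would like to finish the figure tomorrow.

Put empty pBAD into the mutant and titer both phages on it with the same arabinose, alongside your existing strains and conditions. An inducing sugar can itself reverse a sugar-metabolism defect, even without an obvious pathway or measurable polysaccharide recovery. Whether that happens in E. coli needs testing, and your already sensitive wild type cannot show it.

For each phage, credit pgm only with sensitivity beyond that control's. If they match, retest using the native promoter. Until then, write that plaques returned on induction and that an effect of arabinose itself has not been excluded.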